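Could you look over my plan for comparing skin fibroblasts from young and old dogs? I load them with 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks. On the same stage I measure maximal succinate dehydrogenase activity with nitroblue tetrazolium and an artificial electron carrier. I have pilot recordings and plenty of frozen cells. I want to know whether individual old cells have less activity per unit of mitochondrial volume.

Change the label before collecting more. MitoTracker Green can inhibit the activity you want, even with your washes and carrier, so regard the pilot rates as probably low. No established factor will rescue them.

1. Transduce both age groups with matrix-targeted GFP, such as CellLight Mitochondria-GFP, for 24 hours at 37 °C. Keep to this label, since it tends to give higher volume densities than dye and mixing them could mimic an age effect.
2. Compare unlabelled, GFP-labelled and dye-loaded sister cultures, with 20–30 cells each. GFP appears to spare the enzyme, but support for both label effects is limited to human airway muscle.
3. Image evenly labelled, isolated cells in 0.5 µm slices. Deconvolve, threshold and divide mitochondrial volume by cell volume.
4. Run your assay with saturating succinate, fit the linear rise in cytoplasmic optical density at 570 nm, and subtract the slope without succinate.
5. Divide by 26,478 M⁻¹ cm⁻¹, by optical slice thickness in centimetres and by volume density. Verify that optical density scales with thickness on your microscope.

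If transduction fails, stain and assay separate dishes, and report population averages.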